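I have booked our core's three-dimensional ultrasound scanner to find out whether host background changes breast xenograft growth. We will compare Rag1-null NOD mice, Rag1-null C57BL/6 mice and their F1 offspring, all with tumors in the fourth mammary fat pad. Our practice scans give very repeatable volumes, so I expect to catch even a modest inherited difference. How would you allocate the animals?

Randomize each background's females between flank and fat pad, matching age and inoculum. Even precise scans cannot detect a difference that a site does not bring out. Rag1-null strains can differ only subcutaneously, while a host stromal gene can affect the same breast line only in the fat pad, so keep both. Support for this is slim, so pilot your line.

Regress log ultrasound volume on background, site, time and their interactions, with a random mouse effect. Test background by site, and report ratios with confidence intervals separately by site. Confine any null to where you measured it.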